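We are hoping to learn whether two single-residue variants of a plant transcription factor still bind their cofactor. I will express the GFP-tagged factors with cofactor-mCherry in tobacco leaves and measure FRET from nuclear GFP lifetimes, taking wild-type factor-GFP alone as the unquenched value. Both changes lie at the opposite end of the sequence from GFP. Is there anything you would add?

Add a GFP-only leaf patch for each variant in every session. A mutant fusion can localize and work normally yet differ from wild type in unquenched lifetime by enough to mask or mimic binding. If the substitution itself is behind such shifts, distance along the sequence is no protection.

Measure about ten nuclei per patch at fixed settings. Calculate E = 1 − τDA/τD from each variant's amplitude-weighted lifetimes with cofactor-mCherry (τDA) and without it (τD), and compare efficiencies. Until you have shown that the baselines match, infiltrate paired patches for all three constructs.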